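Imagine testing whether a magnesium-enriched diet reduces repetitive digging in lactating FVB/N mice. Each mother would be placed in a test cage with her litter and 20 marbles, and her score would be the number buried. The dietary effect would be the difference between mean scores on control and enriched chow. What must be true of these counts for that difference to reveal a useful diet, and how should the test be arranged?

Begin with the range of the score. Each dam buries between zero and 20 marbles. If the control mean is C and the treated mean is T, the reduction is D = C − T. Since T cannot be negative, D can never exceed C.

Now suppose the diet removes a fraction f of burying, so that D = fC. With n dams per group and a common standard deviation s, the standard error of D is s√(2/n). Detection depends on fC being large compared with that error. Halving a baseline of ten would save five marbles, whereas halving a baseline of one would save half a marble, easily lost among counts that are often zero already.

Next, consider what sets C. Lactating C57BL/6J mice bury about one marble with their pups present, in either home or novel cages. Removing the pups raises burying in both. Whether FVB/N mothers follow suit is something to establish in your own colony, which leads to these steps.

1. Assign five to eight untreated dams to testing with pups and a similar number to testing without, on the intended postpartum day and with matched litter sizes.
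2. Put each dam on 5 cm of sawdust. For those tested alone, keep the pups warm in another room.
3. After 30 minutes, add 20 marbles. After another 20 minutes, count those at least two-thirds covered.
4. Give both diet groups identical conditions in the main experiment. Otherwise D would mix the effect of diet with that of separation.
5. Estimate f in mothers themselves. Repeated low-dose citalopram greatly reduces burying in separated C57BL/6J dams without detectably changing it in nulliparous females, so a null result in such females is insufficient grounds to reject a treatment for dams.

If the pilot gives zero to two marbles with pups and clearly more without, remove the litters for the diet experiment and report D as the reduction in burying during pup separation.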